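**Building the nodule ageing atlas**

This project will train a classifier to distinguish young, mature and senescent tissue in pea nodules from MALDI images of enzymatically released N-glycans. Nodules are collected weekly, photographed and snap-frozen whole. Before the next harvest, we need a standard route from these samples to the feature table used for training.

Each glycan peak arises when sprayed enzyme reaches a glycoprotein retained in the section. Unfixed cryosections may lose those proteins or leave them inaccessible, giving the classifier only background.

1. Fix nodules in 10% formalin for 24 hours and embed in paraffin. This matters most, probably because crosslinking retains the proteins.
2. Mount 7 µm sections of every age on one conductive slide so that they receive identical treatment.
3. Bake, dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3 to restore enzyme access.
4. Desiccate without exchanging into water, since PNGase H+ needs acidity.
5. Spray PNGase H+ at about 100 U/mL and keep humid at 37°C for two hours to release the glycans. Apply CHCA and image in positive mode.
6. Tabulate sodium adducts within 3 ppm. Drop sialylated, hexose-only and off-tissue matches, which would mislead training.

Support for this default is limited and differs between labs. Confirm that a pilot shows xylosylated and core-fucosylated glycans before processing the collection.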